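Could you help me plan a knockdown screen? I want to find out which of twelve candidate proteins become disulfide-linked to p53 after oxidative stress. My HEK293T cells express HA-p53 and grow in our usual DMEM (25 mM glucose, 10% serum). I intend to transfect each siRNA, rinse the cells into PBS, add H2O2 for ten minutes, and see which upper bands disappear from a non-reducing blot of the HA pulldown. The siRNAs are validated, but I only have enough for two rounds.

Each upper band represents disulfides that have formed and have not yet been reduced by the cell. Glucose supplies NADPH for thioredoxin and glutathione, which probably explains why a peroxide bolus leaves almost no p53 complexes in cells grown like yours. You could spend both rounds with no bands to knock down. Your PBS step will not help, so change the growth medium first.

1. Move the cells to DMEM with 5.6 mM glucose, 10% serum and 2 mM glutamine, and deliver the peroxide in low-glucose medium too.
2. Before using any siRNA, try overnight and several days of adaptation beside your current cultures. The timing is unsettled and the effect rests on limited blot evidence.
3. Give each medium an untreated dish and a positive control of 200 µM diamide for 15 minutes.
4. Stop with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse with 100 mM iodoacetamide.
5. Run pulldowns with and without reductant.

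Start the screen once peroxide gives reproducible, reducible bands, which may rival diamide's in strength.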